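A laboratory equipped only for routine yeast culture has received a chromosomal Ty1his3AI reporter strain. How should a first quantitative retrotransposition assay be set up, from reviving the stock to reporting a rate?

Run a fluctuation test, growing parallel cultures at 20°C and selecting His+ cells, which arise when spliced reporter RNA is copied into cDNA and enters the genome. You need YPD, SC-His plates and somewhere cool, because transposition falls sharply at 30°C. A steady 22°C room will do.

1. Streak the stock on YPD and grow for two days at 30°C. Check that your starting colonies are His-, and freeze a stock in 15% glycerol.
2. Grow an overnight starter at 30°C. Plate some on SC-His to check for preexisting events.
3. Dilute to about 1,000 cells/mL in YPD and dispense eleven 20 mL cultures. This small inoculum makes His+ carryover unlikely. Keep three extra cultures at 30°C as a low-activity control, and include a reporter-free his3 strain if available.
4. Shake at 20°C to mid-exponential phase, about 10^7 cells/mL, usually two to three days. Harvest by measured density so that doublings match. Saturated cultures can give severalfold lower apparent rates.
5. Wash each culture and resuspend in 1 mL of water. Spread 100 µL of the 10^-5 and 10^-6 dilutions on YPD for viable counts.
6. Spread 100 µL of undiluted and tenfold diluted suspension on SC-His, staying at or below about 10^8 cells per plate. Do this immediately, without outgrowth, since the His+ fraction can fall as cells divide. Refrigerate the remainder in case you need to replate.
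7. Incubate at 30°C, counting YPD after two days and SC-His after three to four.

Scale the counts to His+ cells per whole culture and take the median, r, keeping zeros and jackpots. Solve the Lea-Coulson equation, r/m - ln(m) = 1.24, for m, the events per culture. Divide m by viable cells per culture to get the rate per cell per generation. This is an apparent rate, because the equation assumes His+ cells grow as well as the rest. The second and tenth ranked counts give an approximate, conservative 95% interval. For publication, use rSalvador, which corrects properly for partial plating.

Report the apparent rate, interval, temperature, harvest phase, doublings and culture number, and repeat from two more colonies. Expect roughly 10^-8 to 10^-6, depending on the element. If most plates are blank, plate entire cultures and use m = -ln(fraction with no colonies), or increase the volume rather than the incubation time.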